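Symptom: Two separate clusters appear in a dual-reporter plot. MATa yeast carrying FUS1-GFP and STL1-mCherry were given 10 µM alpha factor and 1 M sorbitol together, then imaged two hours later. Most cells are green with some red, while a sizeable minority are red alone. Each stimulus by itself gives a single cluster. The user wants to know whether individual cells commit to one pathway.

Suspect that the red-only cells are dead. Although sorbitol alone is well tolerated, expect it to kill around a third of cells alongside this pheromone dose. Dead cells stop producing GFP and can fluoresce red, which imitates commitment. Repeat with 0.75 M KCl, where losses should be nearer one in twenty. Because strains may differ, stain the combined treatment with 0.01% methylene blue and count blue cells among several hundred. Exclude them by the stain, report their fraction, and check whether the second cluster persists among living cells.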